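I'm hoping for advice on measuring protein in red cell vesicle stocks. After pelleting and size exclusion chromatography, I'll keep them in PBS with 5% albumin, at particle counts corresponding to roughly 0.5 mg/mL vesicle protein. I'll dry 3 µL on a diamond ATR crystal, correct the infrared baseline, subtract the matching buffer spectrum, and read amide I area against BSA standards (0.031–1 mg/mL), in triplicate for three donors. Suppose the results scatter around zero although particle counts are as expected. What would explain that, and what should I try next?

Let's list what lands on the crystal. Five percent albumin is 50 mg/mL, so our 3 µL holds 150 µg of albumin, about 30 µg of salts and just 1.5 µg of vesicle protein. The albumin is there as a stabiliser, but its backbone gives the same amide I band. We are looking for a 1% difference between two dried drops, whose signals can easily vary by several percent.

Drying makes this worse. That much solid over several square millimetres gives a film roughly tens of micrometres thick, while ATR samples only the bottom micrometre or two. That layer is already mostly protein, so adding vesicles largely replaces albumin with vesicle protein and lipid. When we subtract the matching buffer, we are left with noise of either sign. Our standards also stop fiftyfold below the actual protein load, so their slope doesn't apply.

Could albumin sticking to the vesicles spoil the additivity? Some will adsorb, but bound albumin keeps its peptide bonds and stays in the drop. Small changes in band shape wouldn't erase the vesicle signal.

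So we would read the zeros as albumin swamping the measurement, with the vesicles probably present as counted. Next, we should run size exclusion in plain PBS and measure an aliquot before adding albumin, using blanks and standards in that same PBS. For existing stocks, we need roughly thousandfold albumin removal just to bring its contribution down to 10%. We could pellet and repeat size exclusion, process albumin buffer alongside to check carryover, and recount particles to correct for losses.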